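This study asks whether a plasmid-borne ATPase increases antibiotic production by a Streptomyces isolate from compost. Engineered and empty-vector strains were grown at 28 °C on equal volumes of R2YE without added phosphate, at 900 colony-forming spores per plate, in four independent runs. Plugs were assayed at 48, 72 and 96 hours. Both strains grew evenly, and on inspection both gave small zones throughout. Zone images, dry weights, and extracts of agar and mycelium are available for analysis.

The strains will be compared directly using the existing cultures. Similar zones can be misleading when plates carry around 10⁵ spores, because crowding, probably through nutrient exhaustion, can activate the control and obscure an ATP drain. These plates received close to 10³ spores, and control zones stayed small. That explanation does not apply, and no reduction in inoculum is planned.

1. Zone diameters will be measured with strain labels hidden. Plugs will be averaged within each strain, time and run, and the run will be the unit of replication.

2. The primary outcome will be the engineered minus control diameter at 72 hours, paired by run and reported with a 95% confidence interval. The other two times will be secondary outcomes.

3. An extract dilution series will be fitted to d = a + b·log₁₀(C), where d is diameter and C is relative concentration. If the zones fall within the usable range, the difference Δd and its limits will be converted to approximate ratios as 10^(Δd/b), assuming similar active compounds.

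4. Dry weights will be compared in the same paired manner, so that a change in growth is not mistaken for a change in productivity.

5. Agar and mycelial extracts from both strains will be analysed on one LC-MS instrument, since zones of equal size cannot establish that individual compounds are equally abundant.

6. Control diameters will be tabulated for each run and time. Evidence on plating density is thin and varies among laboratories, so the analyst will use this table to confirm the low baseline in this isolate.

If neither the zones nor the chemistry distinguish the strains, the report will conclude that the plasmid gave no detectable increase under these conditions, and will give the largest increase compatible with the interval. Any apparent increase will be confirmed with fresh cultures.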